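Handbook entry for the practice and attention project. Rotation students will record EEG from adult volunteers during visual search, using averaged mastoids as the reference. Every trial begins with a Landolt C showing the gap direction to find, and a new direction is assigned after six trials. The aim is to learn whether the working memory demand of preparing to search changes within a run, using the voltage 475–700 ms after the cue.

Use conventional late positive component (LPC) scoring. That reading is unsafe with photographs of objects, for which late voltage becomes less negative over consecutive searches even as performance improves and storage-related activity falls. This project cues with Landolt Cs, which show the ordinary LPC decline with repetition.

1. Cut epochs around cue onset and apply the lab's normal artefact rejection, because blinks and eye movements distort mean amplitudes.
2. Subtract the 200 ms pre-cue mean, so that all trials are measured from a common starting level.
3. Group trials as presentations 1, 2, 3–4 and 5–6. This preserves the early change while reducing noise in the later averages.
4. Measure mean voltage at Cz over 475–700 ms, since a mean is less sensitive to noise than a peak.
5. Compare the four groups within participants, because overall amplitude differs between people.
6. Read more positive values as greater load or anticipated effort, as is standard for these cues, and report a falling LPC as demand easing over the run.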